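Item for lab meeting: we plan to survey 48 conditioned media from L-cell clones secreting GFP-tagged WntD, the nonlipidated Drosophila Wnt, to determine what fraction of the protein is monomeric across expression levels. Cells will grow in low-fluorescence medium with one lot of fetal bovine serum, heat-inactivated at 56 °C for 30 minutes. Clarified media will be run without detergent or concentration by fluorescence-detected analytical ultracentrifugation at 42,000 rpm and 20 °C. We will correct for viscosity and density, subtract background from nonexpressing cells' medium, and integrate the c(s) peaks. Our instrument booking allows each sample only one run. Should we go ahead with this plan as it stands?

The first question is whether one run can resolve the species. GFP-WntD is roughly 65 kDa, so the monomer should sediment near 4 S and a compact dimer near 6 S. At 42,000 rpm, the monomer crosses a standard solution column in six or seven hours, and even a 20 S complex takes over an hour. That allows plenty of scans across the plausible oligomer range.

Serum could distort the distribution by binding the protein. For most Wnts this would be serious, because their acyl group drives association with afamin and lipoproteins. WntD lacks that group, so there is no corresponding need for a carrier or detergent. Heat inactivation precedes secretion and never exposes the fusion to 56 °C.

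Serum also contributes signal, since albumin carrying bilirubin fluoresces and sediments close to the expected monomer. Left uncorrected, it would inflate the monomer fraction most in weak expressors and mimic concentration-dependent assembly. However, a single serum lot supplies essentially the same albumin to every sample, and medium from nonexpressing cells measures that contribution for subtraction. What remains should mainly reduce precision in the faintest clones.

The other effects are small. Assuming 10% serum, total protein is about 4 mg/mL, enough to slow sedimentation by a few percent, compared with a difference of about 50% between monomer and dimer. That protein also coats the cell surfaces and limits adsorption of the fusion. GFP dimerises with a dissociation constant around 100 µM, whereas even a generous secretion level of 10 µg/mL is only about 150 nM, giving well under 1% tag-driven dimer. Such concentrations are also too low for appreciable inner-filter effects, and running the media unconcentrated preserves the concentrations being compared.

None of these risks is likely to distort the monomer fraction materially, even with one run per sample. The survey should go ahead as planned.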